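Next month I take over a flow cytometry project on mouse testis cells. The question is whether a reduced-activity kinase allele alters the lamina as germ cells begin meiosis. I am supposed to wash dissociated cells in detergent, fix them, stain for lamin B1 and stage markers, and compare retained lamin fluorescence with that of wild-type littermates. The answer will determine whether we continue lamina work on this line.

Our cytometer will give me one lamin total per cell, after extraction, with nothing about where the protein sat beforehand. That gap matters in GFP-lamin *C. elegans* gonads, where some partial phosphorylation mutants extract normally but miss the usual early meiotic fall in rim-to-interior ratio. Mouse cells may behave differently, so I want both measurements from the same animals.

I'll fix part of each suspension before it meets any detergent, stain it, and take single confocal planes of spermatogonia and early spermatocytes. On anonymized images, I'll subtract background and divide rim signal by interior signal. Each mouse then yields its average spermatocyte ratio divided by its average spermatogonial ratio.

The littermates will tell me whether there is a normal fall to lose. If there is, I'll compare its size between genotypes, with mice as replicates and confidence intervals on the difference. The cytometry will show whether extractability is affected as well.

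I'm booking the confocal alongside the cytometer, and a clear difference on either will keep the lamina work going.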